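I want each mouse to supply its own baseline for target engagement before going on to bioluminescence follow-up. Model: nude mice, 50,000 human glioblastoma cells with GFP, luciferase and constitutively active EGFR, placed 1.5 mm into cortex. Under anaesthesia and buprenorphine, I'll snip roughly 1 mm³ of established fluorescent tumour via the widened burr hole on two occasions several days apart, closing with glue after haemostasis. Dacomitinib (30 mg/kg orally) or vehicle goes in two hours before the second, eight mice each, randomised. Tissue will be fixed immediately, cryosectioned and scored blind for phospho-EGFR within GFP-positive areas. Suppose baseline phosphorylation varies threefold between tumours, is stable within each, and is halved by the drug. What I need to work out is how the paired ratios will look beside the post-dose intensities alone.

Let's follow the phospho-EGFR, starting in the living tumour. Could taking it out twice leave the mouse too impaired to continue? We remove about 2 mm³ from a brain of roughly 400 to 500 mm³, and it is mostly superficial tumour, picked out by fluorescence. Lasting deficits would take substantial bleeding or cutting well into functioning brain. With haemostasis and the same access route, that should be occasional, and most of an established tumour stays behind for imaging.

Between samples, the first wound could add clot, inflammatory cells and EGFR ligands. However, our receptor is constitutively active, the GFP mask excludes most host tissue, and vehicle mice have the same surgery, so any drift shows in their ratios.

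Once the tissue is out, phosphatases can erase the signal, but a millimetre fragment fixed immediately gives them little time. Fixation also holds GFP and receptor in place through sectioning, and scoring leaves behind whatever is GFP-negative. A consistent fractional loss cancels in the ratio, so handling would have to differ about twofold, and by treatment, to mimic the drug. Background doesn't cancel, so we subtract it and stain and image each pair together.

Now we put baselines at 1 to 3 units. After dosing, vehicle tumours still span 1 to 3 and treated tumours span 0.5 to 1.5. A treated tumour that began at 3 looks brighter than a control that began at 1. On a log2 scale, the between-tumour standard deviation is roughly 0.5 against a drug effect of 1.

So we expect paired ratios clustered near 1.0 for vehicle and 0.5 for dacomitinib, with only sampling and staining scatter left. Post-dose intensities will show the same twofold average difference, probably detectable with eight per group, but with overlapping individuals. Pairing gives us the clearer mouse-by-mouse reading, and the animals should be fit for bioluminescence follow-up.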